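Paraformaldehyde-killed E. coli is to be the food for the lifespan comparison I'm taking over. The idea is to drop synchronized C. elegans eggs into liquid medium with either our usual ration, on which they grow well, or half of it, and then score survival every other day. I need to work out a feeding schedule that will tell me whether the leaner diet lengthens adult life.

I'll rear everyone to adulthood before cutting any food. In liquid, halving an adequate ration of heat-killed E. coli can arrest larvae as dauers, although live food tolerates far more dilution. That comes from bench experience, with no documented dilution curve, but I don't want to mistake arrested larvae for long-lived adults. Chemically killed food's margin is unsettled, so I wouldn't restrict larvae without first seeing them mature on that ration. My question concerns adults anyway. At about 72 hours I'll confirm adulthood, wash the worms and split them between full and half rations.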